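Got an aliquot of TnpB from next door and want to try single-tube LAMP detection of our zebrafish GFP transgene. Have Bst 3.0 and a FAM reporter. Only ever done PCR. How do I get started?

Get LAMP and TnpB working separately first, and ask next door which TnpB it is, whether it already carries a guide, and its working temperature. The common ISDra2 enzyme is normally used near 37 °C and is unlikely to survive LAMP at 65 °C, so plan on two stages in one sealed tube unless yours tolerates about 50 °C.

Design primers against your actual GFP variant with PrimerExplorer or NEB's LAMP tool. In 25 µL, use the supplied buffer, 6 to 8 mM total magnesium, 1.4 mM each dNTP, 8 U Bst 3.0, 1.6 µM each inner primer, 0.2 µM each outer primer and 0.4 µM each loop primer. Run at 65 °C for 30 to 40 minutes with a LAMP dye, testing GFP plasmid, transgenic and wild-type fin DNA, and water. Try two or three primer sets, since some amplify in blanks.

TnpB needs its own RNA scaffold with a guide of about 16 to 20 bases, targeting a site beside its recognition motif, the TAM. Choose one between the inner primer sites, avoiding the primers themselves. If your aliquot is already loaded with another guide, you will probably need a fresh prep. Check that your reporter is quenched ssDNA, then try 100 nM complex, 250 to 500 nM reporter and 10 nM GFP PCR product for an hour in your neighbours' buffer, alongside a no-target control. Reporter cleavage varies between TnpBs, and Cas12a is a good fallback.

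To combine them, put 5 µL LAMP under mineral oil and 20 µL detection mix in the cap, omitting the dye because it can mask FAM. Amplify with the lid heating off, cool, spin down and read at 37 °C.

With a moderately heat-tolerant TnpB such as SfaTnpB, try a single mix with 250 nM enzyme, 750 nM guide and 250 nM reporter at 48 °C for 40 minutes. That is cool for LAMP, but it keeps the nuclease active, and detection needs little amplicon. Your optimum may differ, so scan 42 to 54 °C, judging by FAM signal over blanks. If it is weak, reduce primers and Bst, which can inhibit cleavage.

Never open finished LAMP tubes where you set up, as carryover is much worse than with PCR.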